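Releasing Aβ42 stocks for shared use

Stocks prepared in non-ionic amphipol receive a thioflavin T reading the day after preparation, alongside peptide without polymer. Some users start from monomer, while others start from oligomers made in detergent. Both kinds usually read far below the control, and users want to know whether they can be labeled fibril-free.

Low readings arise in two ways. Amphipol can keep preformed oligomers from fibrillizing, or it can let monomer grow into abundant, dim fibrils, possibly by coating them against the dye.

1. Check the starting material, because stocks made from monomer are the most suspect.
2. Image each stock beside its age-matched control and polymer alone by negative-stain electron microscopy, because fluorescence barely separates these outcomes.
3. Approve the label only when several fields lack fibrils. The underlying evidence is limited, so preparation history alone is insufficient.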